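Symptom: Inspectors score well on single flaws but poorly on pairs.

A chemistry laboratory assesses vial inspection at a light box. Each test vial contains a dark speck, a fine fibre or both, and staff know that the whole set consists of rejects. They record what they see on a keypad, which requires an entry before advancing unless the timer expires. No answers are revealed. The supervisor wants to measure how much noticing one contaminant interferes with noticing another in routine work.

The test may be flattering single-flaw performance. Knowing that every vial is a reject, an inspector keeps turning it until something appears, and the keypad enforces the same habit. That effort rescues lone fibres but ends once a speck is seen, so the apparent interference grows even if performance on pairs is unchanged.

Remove both guarantees. Add clean vials, announce that any vial may have zero, one or two contaminants, and provide a "Nothing seen" key. Match single-flaw and double-flaw vials as closely as possible, and distribute them across rounds.

For each inspector, multiply the speck-only detection rate by the fibre-only rate, then subtract the fraction of double-flaw vials in which both were reported. File all three rates with the briefing used.

The supporting evidence comes from screen-based searches, so confirm the fix with a small pilot. On single-flaw vials, misses should take about as long as hits, counting expired trials at the full limit. If the real job is examining known rejects, keep the guarantee and apply the result only to that job.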